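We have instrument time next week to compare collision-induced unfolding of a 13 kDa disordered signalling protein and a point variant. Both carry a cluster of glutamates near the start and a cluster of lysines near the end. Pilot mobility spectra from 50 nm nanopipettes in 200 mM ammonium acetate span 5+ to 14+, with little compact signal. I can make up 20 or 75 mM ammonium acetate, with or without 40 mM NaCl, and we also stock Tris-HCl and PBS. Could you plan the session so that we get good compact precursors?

Your biggest gain should come from moving both proteins into 20 mM ammonium acetate without NaCl.

Begin by marking the charges on both sequences, in case the substitution alters either cluster. If the clusters attract, dissolved ions will loosen that contact, and the opened chains will spray with more charge and larger collision cross sections (CCS). It is tempting to expect NaCl to tighten them, as it can appear to do with folded proteins, but screening in solution outweighs the effect of adducts.

Then rank your acetate options by I = ½Σcᵢzᵢ², taking c as concentration and z as charge for every ion, ammonium and acetate included. They come to 20, 60, 75 and 115 mM, against 200 mM for your pilot. Use the lowest that keeps both proteins soluble. Even a few tens of millimolar NaCl can enlarge the mean CCS by around a tenth.

Treat the other buffers as a separate question. It is worth trying 20 mM Tris-HCl, which may compact the ensemble further. Phosphate may expand it modestly, but you cannot place PBS in the ranking by ionic strength alone.

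On the day, stay with 50 nm tips and one gentle source tune, and collect replicate mobility data over the whole envelope. Give each state's CCS distribution an area of one, scale it by its portion of the total signal, and add them up. Compare means and compact fractions from these totals, because individual states hide redistribution. For unfolding, choose a low charge state that is intense and measurably compact in both proteins.

Reserve time for a salted sample too. Its CCS should be nearly constant across sodium counts within a state, and a folded control near 13 kDa should not swell. Slower NMR diffusion with salt, or expansion in coarse-grained simulations, would add support.

The evidence covers just one protein and no unfolding curves. Specific metal binding or dominant like-charge repulsion could reverse the trend, and these kinetically trapped ions report only relative population changes.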